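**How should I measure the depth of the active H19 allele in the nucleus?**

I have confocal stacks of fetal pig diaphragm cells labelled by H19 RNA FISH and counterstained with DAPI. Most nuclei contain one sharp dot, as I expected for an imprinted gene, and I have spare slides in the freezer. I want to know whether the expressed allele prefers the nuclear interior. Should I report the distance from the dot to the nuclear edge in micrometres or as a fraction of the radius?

**Best answer**

First label the H19 DNA in the same nuclei as the RNA, and find out whether your dot is at the gene. RNA can collect in one tidy focus away from both alleles, and for H19 in fetal pig muscle you should be prepared for most single dots to be misplaced. Neither of your proposed units would fix that.

1. On spare slides with preserved 3D structure, hybridize a biotinylated probe to the RNA without denaturing. Develop it with tyramide, whose deposit survives denaturation. Run an RNase control and, if possible, a transcript known to remain at its gene.
2. Permeabilize again briefly, denature, and hybridize an H19 locus probe in another colour.
3. Collect confocal stacks, keeping nuclei in which both DNA signals are visible.
4. Calculate d = √(Δx² + Δy² + Δz²), in micrometres, between the centres of each dot and its nearest allele.
5. Choose a cutoff that reflects your resolution. Three z-steps of 0.28 µm suggest roughly 1 µm. Your control transcript should fall inside it.
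6. Report the distribution of d and the fraction within the cutoff. Count nuclei with multiple dots separately, since dots at both loci suggest biallelic expression, while distant extras or trails suggest released RNA.

If the dots consistently adjoin a locus, measure depth from that DNA signal. If many are distant, give up H19 RNA as your tag, because even the closer allele may not have made it. You could instead validate nascent IGF2 RNA, which marks the paternal copy of the region. With imprinting independently established, the untagged copy is presumably the maternal one that expresses H19.

Your existing stacks support only a statement about the depth of the RNA focus, with allele position undetermined. Nobody can give you a correction from this evidence, because it does not show whether displaced RNA tends to lie further in or further out.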